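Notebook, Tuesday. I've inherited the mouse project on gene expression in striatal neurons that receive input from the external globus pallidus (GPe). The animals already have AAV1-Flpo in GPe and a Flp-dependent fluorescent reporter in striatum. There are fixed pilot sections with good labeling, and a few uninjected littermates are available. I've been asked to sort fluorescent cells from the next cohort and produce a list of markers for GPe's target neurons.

Before sorting, I need to know how Flpo reached these cells. Striatal axons fill GPe, so retrograde uptake could give me markers for the wrong population. Still, the heavier projection needn't dominate. Labeling appears mainly transsynaptic in rats, but reports are mixed, and anyone using these mice should check.

I need a feature that separates the routes. Matrix versus striosomes is my candidate.

I'll give some littermates 5% FluoroGold in GPe, allowing at least four days. In others, I'll label GPe axons and verify VGAT-positive, VGluT1/2-negative boutons. If both patterns match, this test tells me nothing.

Otherwise, I'll stain for mu-opioid receptor and count somata in equal, adjacent striosome and matrix areas within the reporter's spread. Each mouse gets a fraction, matrix/(matrix + striosome). A strong shift from FluoroGold toward the boutons would justify sorting "putative recipients."

My rough contamination ceiling is (1 − viral fraction)/(1 − tracer fraction). That assumes retrograde AAV1 samples like FluoroGold and the reporter works equally in both compartments, so I'll also check striosomal labeling with a same-capsid constitutive reporter.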